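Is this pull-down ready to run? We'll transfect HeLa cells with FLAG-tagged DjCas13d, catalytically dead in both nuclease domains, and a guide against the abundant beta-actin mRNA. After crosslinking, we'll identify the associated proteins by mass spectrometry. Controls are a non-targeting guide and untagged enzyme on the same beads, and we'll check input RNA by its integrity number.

Proteins sticking to the beads are the usual concern, but your untagged control will identify those.

What catches my eye is a quality test that watches only one consequence of damage. Such tests pass samples harmed in other ways. With active DjCas13d, an abundant target can trigger bystander cutting that shifts hundreds of genes while rRNA looks normal. That is why abundance, rather than integrity, should steer a knockdown toward hfCas13d. Labs report mixed results, so check it with an untargeted reporter if you ever do knockdowns.

For damage to be hidden, however, the enzyme must be able to cut. Target and bystander cleavage use the same catalytic site, which yours lacks. Your integrity number has only its ordinary job of catching degradation during handling. Keep your DjCas13d construct, process the controls alongside the samples, and run the pull-down as written.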